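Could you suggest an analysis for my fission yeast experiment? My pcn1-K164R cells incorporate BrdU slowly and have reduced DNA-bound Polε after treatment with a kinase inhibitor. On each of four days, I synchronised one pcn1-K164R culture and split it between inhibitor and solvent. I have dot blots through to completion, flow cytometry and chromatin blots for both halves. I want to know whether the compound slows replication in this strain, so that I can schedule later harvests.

Both halves of each culture carry the same PCNA allele, so you can read the difference between them as a treatment effect.

K164R causes trouble when its difference from wild type is credited to missing modification. It seems to be a partly faulty protein: rad18Δ, which removes the ubiquitin ligase, lacks its marked bulk slowdown, and neither rad18Δ nor the SUMO ligase deletion pli1Δ reproduces its low Polε. Ubiquitylation loss shows more quietly, as tardy late regions, reduced loaded PCNA and additional single-stranded gaps. Evidence across labs is mixed, so check those deletions if you ever make that claim. Your present question needs only an ordinary paired analysis.

1. Subtract background, correct for DNA loading and express each BrdU signal as a fraction of its plateau.
2. Estimate onset and the interval from 25% to 75% completion, checking both against flow cytometry.
3. Normalise Polε to a chromatin loading control at comparable stages.
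4. Calculate treated-minus-solvent differences for each day, and report their means with confidence intervals.

If the interval reliably lengthens, conclude that the compound slows replication in this strain, and schedule harvests from the treated curve.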